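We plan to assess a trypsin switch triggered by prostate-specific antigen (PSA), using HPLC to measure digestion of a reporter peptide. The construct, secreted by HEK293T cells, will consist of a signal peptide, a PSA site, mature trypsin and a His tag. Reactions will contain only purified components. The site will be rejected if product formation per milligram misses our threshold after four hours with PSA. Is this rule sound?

The construct lacks trypsinogen's acidic propeptide, and that omission can cut activity after activation to about a quarter, whatever the detector. A useful site could therefore miss the threshold. We will add an identically tagged construct with the whole propeptide ahead of the PSA site, preserving cleavage at the mature N-terminal isoleucine. Its sensitivity to enterokinase is acceptable in these reactions. Equal amounts of both will be followed for cleavage and activity over 24 hours, with and without PSA. We will not reject the site on the original construct alone.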